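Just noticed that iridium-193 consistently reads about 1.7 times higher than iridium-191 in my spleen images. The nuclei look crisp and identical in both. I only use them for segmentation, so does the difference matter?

No, it doesn't matter, and that ratio is just what you should see. Natural iridium is about 37.3% iridium-191 and 62.7% iridium-193, giving a ratio of 1.68. The intercalator contains both isotopes, so the two channels show the same stain at different intensities.

For segmentation, sum them for slightly better signal to noise, or use iridium-193 alone. Keep the choice consistent across your images, particularly if you use fixed intensity thresholds. There's no need to correct the difference or change your staining.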